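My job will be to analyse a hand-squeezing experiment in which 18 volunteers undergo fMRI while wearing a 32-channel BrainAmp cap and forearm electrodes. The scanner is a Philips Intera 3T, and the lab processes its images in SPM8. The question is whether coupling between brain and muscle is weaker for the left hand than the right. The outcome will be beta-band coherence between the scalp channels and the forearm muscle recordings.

Coherence here comes entirely from electrical recordings, with no image values involved. The equipment did give me pause, because with this combination left parietal cortex can be dark enough for SPM to mask it out, making an untested area look inactive. That matters when someone reads absence or one-sidedness from an fMRI map. My comparison between hands never passes through that mask, so rescaling images could not alter it. I will remove gradient and pulse artefacts as usual, calculate coherence for each hand, and run the paired comparison.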